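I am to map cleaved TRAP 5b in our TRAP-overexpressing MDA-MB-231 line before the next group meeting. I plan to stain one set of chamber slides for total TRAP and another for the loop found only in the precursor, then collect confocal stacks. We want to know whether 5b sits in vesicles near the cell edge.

Ordinarily I would call vesicles lacking loop signal 5b, but in this line the total antiserum stains vesicles that the loop antiserum misses even when blots detect no 5b. So I need mock-transfected cells, confirmed on a reducing blot to have precursor and no detectable cleaved TRAP. I'll stain them beside the overexpressors with each antiserum at matched settings. If they show the mismatch too, or I can't get them, my slide will say "total-TRAP-positive vesicles, isoform unassigned," however strong the overexpressors' 5b bands are.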